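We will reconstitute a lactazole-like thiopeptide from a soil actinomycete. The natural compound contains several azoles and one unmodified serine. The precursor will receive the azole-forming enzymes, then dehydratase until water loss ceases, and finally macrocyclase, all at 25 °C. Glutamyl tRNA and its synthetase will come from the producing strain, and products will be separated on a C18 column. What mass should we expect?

Most reviewers would ask whether the dehydratase accepts the tRNA, but both come from the same organism.

My concern is the assumption that the most complete reaction gives the most product. Useful output often peaks at moderate drive, after which other outcomes take over. In yeast, two strong DNA nicks flanking a gene array can add fewer repeats than a strong and a weaker nick, possibly because simultaneous breaks frustrate repair.

Your strongest setting is unlimited dehydration with nothing present to close the ring. The serine that survives in nature may merely be slow to react. I suspect that your product will be 18 Da light, and that you could wrongly blame a missing pathway component.

In lactazole itself, installed azoles do not prevent this: all five free serines are dehydrated when the macrocyclase is withheld. Adding it with the dehydratase after azole formation instead leaves the product 18 Da heavy, probably through premature closure. Only a simultaneous start gives mainly native product. Pathways differ, so amend the draft as follows.

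1. Compare those three schedules, using 1–2 µM of each enzyme.
2. In your original schedule, measure the linear intermediate, counting 18.011 Da per dehydration.
3. Extract the native product mass and one water on either side.
4. Locate discrepancies by MS/MS, and adopt the schedule whose product matches the natural compound.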